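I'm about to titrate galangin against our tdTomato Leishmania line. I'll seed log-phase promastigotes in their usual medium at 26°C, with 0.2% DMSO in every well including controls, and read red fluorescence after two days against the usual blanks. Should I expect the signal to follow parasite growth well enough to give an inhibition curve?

People usually ask about solvent toxicity first, but your DMSO is low and matched throughout.

I paused instead at an optical reading taken with a coloured substance present, since any background that the blank fails to reproduce is mistaken for a change in cell number. Bacteria that bleach a dark wood extract, for instance, can conceal their own growth from a density reading. Galangin has its own version in infected macrophages: from about 30 µM, compound retained by the cells probably adds red light, hiding inhibition and making stained amastigote counts necessary.

But you are growing free promastigotes, with no host cells, and fluorescence works for galangin under those conditions. Expect the signal to fall as growth is inhibited. Subtract your blanks, normalize to vehicle and fit the curve as usual.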